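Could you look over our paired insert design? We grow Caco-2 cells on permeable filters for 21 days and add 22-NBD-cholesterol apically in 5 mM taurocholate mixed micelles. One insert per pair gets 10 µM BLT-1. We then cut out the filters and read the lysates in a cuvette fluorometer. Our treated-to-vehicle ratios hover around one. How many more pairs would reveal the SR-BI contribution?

Ratios like yours arise when the label gets into cells regardless of BLT-1, possibly by bypassing the micelles. NBD can stay at control level while 21-methylpyrenyl-cholesterol uptake falls by upwards of 60%. Pairing cannot expose that hidden contribution, so change the tracer first.

Give separate inserts each probe at 5 µM for three hours, in lipid mixtures with 2 or 5 mM taurocholate. Look for a pyrene increase of tenfold or more. Wash with 2 mM taurocholate, extract in 0.5% SDS, and measure against lysate standards at 330/400 nm for pyrene and 470/530 nm for NBD.

Then try BLT-1 on both. A pyrene-only drop supports specificity. If both drop, repeat without SR-BI, and if neither does, check your inhibitor and receptor expression. Calculate pair numbers from the responsive tracer's paired differences.

Don't assume NBD is passive, since high-dose ezetimibe in Caco-2 cells and SR-BI loss in mouse macrophages can lower its uptake. The literature is thin and inconsistent, so test carriers, ezetimibe and SR-BI or NPC1L1 knockdown on your inserts.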